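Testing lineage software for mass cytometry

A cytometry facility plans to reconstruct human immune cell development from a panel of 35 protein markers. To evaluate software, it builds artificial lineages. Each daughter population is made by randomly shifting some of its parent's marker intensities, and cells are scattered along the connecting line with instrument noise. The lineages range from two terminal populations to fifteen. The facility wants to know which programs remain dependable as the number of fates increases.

Measure whether the artificial branches stay apart before scoring any program. Connect each cell to its nearest neighbours using the transformed marker intensities, and find the proportion of connections joining branches that have no junction in common. Treat this as an informal indicator, and verify it by viewing cells coloured by their true branch.

The check is needed because a random shift can carry a daughter population towards an ancestor or a cousin. This holds for protein intensities just as it does for simulated RNA counts. The more populations there are, the more chances they have to meet, although the labels still describe a perfect tree. Some programs reroute a whole lineage through one such meeting, while others are little affected. A simple curve of accuracy against fate number mixes this sensitivity with the ability to resolve many fates.

Once the proportion is known, proceed in five stages.

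1. Locate the overlap. Recalculate the proportion in every embedding. Overlap found throughout comes from the generator, whereas overlap peculiar to one embedding comes from that reduction. Allow more dimensions for larger lineages, and try several values.
2. Restrict the comparison. Graph the proportion against lineage size, then graph accuracy against the proportion at each size. Draw the main conclusions from sizes where false connections are uncommon, and tabulate the others apart. No universal size limit exists.
3. Change the generator. Use one built on another principle, such as giving each branch a direction perpendicular to all earlier ones. Inspect it in the same way, and keep the number of cells on each branch unchanged across sizes.
4. Score the output. Use normalized mutual information for branch membership. For order, use gamma = (C − D)/(C + D) on the longest true lineage, where C and D are the numbers of correctly and incorrectly ordered pairs.
5. Adopt a program when its superiority holds on separated lineages from both generators.

Success limited to overlapping data demonstrates tolerance of overlap. Retain those cases if the facility intends to study populations that converge on similar marker profiles.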